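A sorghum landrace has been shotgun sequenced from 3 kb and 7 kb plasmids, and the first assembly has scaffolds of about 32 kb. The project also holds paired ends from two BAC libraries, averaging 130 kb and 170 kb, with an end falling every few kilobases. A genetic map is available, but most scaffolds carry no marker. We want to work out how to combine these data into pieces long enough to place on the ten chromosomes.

Join neighboring scaffolds using a close relative's assembly before adding any BAC pairs. The reason follows from how the pairs are made.

A clone of length L is read only at its tips. With scaffolds of length S and small gaps, its reads land about L/S scaffolds apart. Here 130/32 is about four and 170/32 is about five. Scaffold 1 thus links to 6 and 11, while scaffold 2 links to 7 and 12. Each chain records the other's sequence as gaps, so the same region is counted repeatedly.

More clones mostly supply more jumps of the same length. Subtracting distances to infer local order is unreliable because insert sizes scatter by roughly S, and fingerprint maps are too coarse to help.

We therefore need links on the scale of S. An independent assembly breaks mostly in different places, so even a fragmented draft spans many of our breaks. This gives the procedure, with at least two pieces of evidence required per join.

1. Exhaust the plasmid links, 3 kb before 7 kb, and recalculate L/S. If it is near one, no bridge is needed.
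2. Otherwise, obtain an independent draft of a collinear sorghum. If none exists, substitute 40 kb fosmid end pairs for the next two steps.
3. Align the assemblies, setting the identity cutoff from single-copy divergence. Chain good hits into unique anchors by dynamic programming, allowing small gaps for polymorphic repeats.
4. Join scaffolds anchored consecutively on one scaffold of the relative. Transfer order, orientation and rough spacing, but no bases, which would corrupt real polymorphisms.
5. Add the 130 kb BACs, then the 170 kb BACs, and anchor to the map.

Since interleaving adds length, compare the final span with a genome size estimated from the original scaffolds plus unassembled reads. Practical experience with this approach is narrow, and borrowed order can conceal rearrangements, so also plot genetic against physical marker positions.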